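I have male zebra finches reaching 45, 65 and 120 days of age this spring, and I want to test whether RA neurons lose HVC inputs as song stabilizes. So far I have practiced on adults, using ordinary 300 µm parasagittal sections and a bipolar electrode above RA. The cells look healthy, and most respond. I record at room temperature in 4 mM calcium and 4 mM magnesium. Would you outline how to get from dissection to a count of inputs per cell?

Settle your cutting plane before using those birds. Ordinary parasagittal sections can give responses while losing part of the projection, because axons need not stay in the plane shared by HVC and RA. If that loss differs with age, it can pass for pruning.

1. **Mount the tissue obliquely.** Make a 26° platform for the vibratome. Split the brain at the midline and glue the medial surface onto the incline, with the dorsal side at the bottom.
2. **Select the section.** Keep your 300 µm thickness. Use the section with the most incoming HVC fibers and the largest RA profile, which should exceed 600 µm across in adults.
3. **Set up the recording.** Place the electrode about 1 mm dorsal to RA. Keep your solution and temperature, block fast inhibition, and clamp at −70 mV.
4. **Measure both currents.** Lower the stimulus until 25–75% of trials fail, and average the successes for the single-fiber current. Then raise it until a threefold increase recruits nothing more.
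5. **Validate the plane in spare birds.** The benefit of tilting has not been quantified, so cut one hemisphere your old way and one on the platform. Look for larger maximal currents with comparable single-fiber currents. If you see no gain, confirm the orientation and test angles on either side. Check juveniles as well, then standardize the geometry.
6. **Calculate the counts.** Divide each neuron's maximal current by the mean single-fiber current for its age. As a second estimate, average the within-cell ratios of single-fiber to maximal current and invert that average.

In adults under your conditions, expect maxima somewhat under a nanoampere and roughly ten inputs, with wide variation between cells. Your own comparison of planes is a better guide than those rough figures. Even good oblique sections give only lower bounds, and the calculation assumes that currents add linearly.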